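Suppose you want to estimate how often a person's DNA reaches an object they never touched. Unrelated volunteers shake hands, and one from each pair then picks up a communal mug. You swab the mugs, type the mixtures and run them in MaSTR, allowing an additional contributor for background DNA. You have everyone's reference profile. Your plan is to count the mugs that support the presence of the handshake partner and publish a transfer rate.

Now, that rate is built from individual calls, so ask which number makes each call. Most of you would pick the one marked "sub-source", the Simple LR. But think about a mug with no background DNA. Your model has a spare contributor that the peaks barely constrain. The Simple LR doesn't track positions, which probably lets the partner fit one component here and another there. Expect it to climb above 1 for someone whose DNA never arrived. You would be counting that as transfer.

Take the Overall LR, even though it has been called "sub-sub-source", and look up the definition in your version. Put the partner in position one and multiply across all loci. Do the same for each remaining position, add the products, and divide by the number of positions. Absent people should now mostly land around 1 or lower.

We have little evidence on how large the inflation gets, so measure it. Overcount some known mixtures and try many simulated non-contributors. At most about one in a hundred should reach an LR of 100. Then set your threshold, score the mugs at each plausible count, and show how the rate moves.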